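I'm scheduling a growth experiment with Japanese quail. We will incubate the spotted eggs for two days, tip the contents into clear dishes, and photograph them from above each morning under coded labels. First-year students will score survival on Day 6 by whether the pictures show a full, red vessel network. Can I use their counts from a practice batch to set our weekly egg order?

Students' expectations might ordinarily colour their scores, but the coded labels deal with that.

Beginners hunting for fine detail in photographs do give me pause, because anything covering that detail can make "unseen" pass for "absent". In candling pictures of spotted eggs, shell markings probably hide vessels, so living embryos risk being called dead and the sharpness of the air-cell border is a better guide. Such an error would inflate your order.

However, that requires a shell between the embryo and the camera, and yours will be in dishes. Their vessels spread over the yolk in plain view, whatever the shell looked like.

Score the vessels as planned. Divide the number of Day 6 embryos you need each week by the fraction of practice eggs that yield one, round up, and order that many.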